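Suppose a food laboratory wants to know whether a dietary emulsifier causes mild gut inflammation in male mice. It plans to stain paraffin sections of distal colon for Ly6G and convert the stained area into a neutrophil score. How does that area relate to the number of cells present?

An antibody marks whichever cells carry its target, so:

Stained area = (neutrophil number × area per neutrophil) + other stained area.

The conversion requires the last term to be negligible. In frozen colon from young female mice it is large, because healthy distal colonocytes express Ly6G themselves. Whether this extends to males and paraffin is unsettled, so allow for that term here.

One measurement cannot separate two unknown contributions, and neutrophil number must therefore come from an independent marker. Stain for neutrophil elastase, and compare positive cell counts at matched positions in emulsifier-fed and control mice.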